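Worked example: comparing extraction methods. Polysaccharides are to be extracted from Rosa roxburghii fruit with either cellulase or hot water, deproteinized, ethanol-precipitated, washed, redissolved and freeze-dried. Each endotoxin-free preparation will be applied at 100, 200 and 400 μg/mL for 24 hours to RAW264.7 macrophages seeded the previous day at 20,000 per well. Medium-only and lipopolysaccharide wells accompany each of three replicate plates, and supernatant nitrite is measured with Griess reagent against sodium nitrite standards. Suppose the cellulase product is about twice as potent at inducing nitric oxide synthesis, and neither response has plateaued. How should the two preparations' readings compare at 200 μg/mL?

Let's start in the fruit and see what travels with the polysaccharide. Rosa roxburghii is exceptionally rich in ascorbate, which can suppress Griess colour, and the two extractions could preserve different amounts. But ascorbate largely stays in the aqueous ethanol when we precipitate, as do free sugars and most small phenolics, and washing removes more. To hide a real difference, we would need residue comparable to the nitrite, roughly tens of micromolar, mainly in one preparation. Even a generous 1% contamination gives only about 11 μM at 200 μg/mL, and that would mostly oxidize during 24 hours in warm medium. This is unlikely to change the ranking.

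Next we follow the cellulase. Deproteinization removes most of the enzyme, and small sugars released by digestion leave with the ethanol. The remaining chains may differ in size from the hot-water material, but that is part of the product whose potency we were given. We dose by dry weight, so extraction yield drops out, and endotoxin is already excluded.

In the well, the macrophages make nitric oxide, which ends up as nitrite and nitrate. Griess reagent sees only the nitrite, so we miss some. With the same cells, medium and incubation time, though, we should miss a similar fraction for both preparations, and nitrite remains a fair comparative measure.

We therefore expect the cellulase preparation to give the higher absorbance and nitrite concentration at 200 μg/mL. Twice the potency means it should read about like the hot-water preparation at 400 μg/mL, while the hot-water preparation at 200 should resemble the cellulase one at 100. The nitrite above the medium-only baseline will be about double only if the response is roughly proportional to dose over this range.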